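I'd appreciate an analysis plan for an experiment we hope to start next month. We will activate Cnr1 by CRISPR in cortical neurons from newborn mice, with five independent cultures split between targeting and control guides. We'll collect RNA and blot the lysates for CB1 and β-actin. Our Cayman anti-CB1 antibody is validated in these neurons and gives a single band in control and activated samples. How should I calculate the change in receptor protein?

A western blot separates proteins by apparent mass, and the antibody then produces signal wherever it binds. Within the linear range, that signal is proportional to the amount of protein recognized. When an antibody lights up several positions, each can respond differently to a treatment, and the choice of which to measure can decide the answer.

That is the difficulty with the Immunogenes anti-CB1 antibody. Following Cnr1 activation in mouse cortical cultures, its lesser band at 45 kDa goes up about two- to fivefold, whereas its principal band at 33 kDa shows no clear change. Reports from different labs disagree, so its users need to check their own lysates band by band.

Your antibody is validated and gives one band in both conditions. There is no stronger neighbor to measure by mistake and no unchanged band to dilute the increase. The Cayman antibody also detects the rise in activated cultures, so standard densitometry is right for you.

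1. Measure Cnr1 mRNA by qPCR to confirm that the targeting guide is working.
2. Prepare twofold dilutions of one control and one activated lysate. Choose a load and exposure at which CB1 and β-actin both scale with the amount loaded, leaving room for the brighter activated samples.
3. Load equal amounts of protein from all five cultures, placing each activated sample beside its control.
4. Draw a box of the same size around the CB1 band in every lane and subtract local background. Do likewise for β-actin.
5. Calculate R = CB1 signal ÷ β-actin signal for each lane.
6. Calculate fold change = R ÷ mean R of the controls.
7. Compare conditions with a paired analysis, counting each independent culture as one replicate.

Plot the five pairs and report a single CB1 fold change with its confidence interval.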